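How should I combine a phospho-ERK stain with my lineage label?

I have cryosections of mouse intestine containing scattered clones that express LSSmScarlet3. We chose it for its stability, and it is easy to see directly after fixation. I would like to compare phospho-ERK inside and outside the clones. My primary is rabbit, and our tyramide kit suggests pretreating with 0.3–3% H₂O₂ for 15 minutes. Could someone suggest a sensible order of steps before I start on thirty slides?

**Accepted answer**

The usual choice would be 0.3%, to spare the fluorescent protein. Unfortunately, that can completely quench LSSmScarlet3 within 15 minutes at room temperature. Its resistance to acid and denaturants does not protect it from peroxide. Your clones could vanish, or their dimmer cells could be scored as unlabelled neighbours.

I would work in this order.

1. Try staining without peroxide. Give the slides three 5-minute PBS washes, block for an hour in 5% normal serum with 0.3% Triton X-100, and apply your primary. Wash, then detect it with a far-red fluorescent anti-rabbit secondary.
2. If phospho-ERK is too faint, pilot tyramide with the pretreatment omitted. Include a slide that receives tyramide but no HRP conjugate, which shows whether tissue peroxidase really interferes. Perfusing future animals well will remove much of the background from blood.
3. Check the amplification step too. Its buffer typically contains 0.0015–0.003% peroxide, and reporter survival at that level has not been established. Develop briefly.
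4. If background forces you to block, find the clones another way. Use a validated antibody against the reporter from a species other than rabbit, confirming that its epitope survives. You could also photograph the clones beforehand and register those pictures to the stained images.

Whichever route you take, image the same crypts before and after the whole procedure with unchanged settings, and carry a buffer-only slide alongside. Retention is (signal after − background after) / (signal before − background before). Count the detectable cells as well, paying attention to the weakest ones.

The evidence on this sensitivity is limited and gives neither a safe dose nor an exact loss for fixed tissue, so do that check before using the remaining slides.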